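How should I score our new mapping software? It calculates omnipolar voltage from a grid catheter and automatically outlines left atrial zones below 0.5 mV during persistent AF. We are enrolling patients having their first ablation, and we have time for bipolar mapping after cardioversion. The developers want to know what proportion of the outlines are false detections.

Most people would remap at 600 ms and count every vanished outline as false. But some tissue loses voltage only at fast rates, so expect most vanished zones, perhaps nine in ten, to return with rapid pacing.

Before ablating, map at 600 ms and then 250 ms, keeping the catheter, settings and pacing site identical. Require 1:1 capture, and pause if blood pressure falls. Outlines below 0.5 mV at 600 ms are fixed, and those low only at 250 ms are functional. Credit both as reproduced. Report those normal at both rates as unconfirmed.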